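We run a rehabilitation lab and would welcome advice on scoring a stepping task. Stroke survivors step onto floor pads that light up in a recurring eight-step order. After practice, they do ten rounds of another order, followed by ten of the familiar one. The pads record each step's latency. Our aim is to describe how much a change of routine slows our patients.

Separate being thrown by the change from adjusting to it. Adjustment can begin within two or three rounds, and returning requires readjustment, so comparing entire blocks can dilute the slowing while raising its reference level.

Graph median correct latency round by round. Define initial cost beforehand as latency in the first two changed rounds minus latency at the end of practice. Quantify later improvement and recovery on their own, and exclude the first three return rounds from any fatigue correction. These timings derive from limited gaze evidence in young adults, so inspect whether your patients take longer.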